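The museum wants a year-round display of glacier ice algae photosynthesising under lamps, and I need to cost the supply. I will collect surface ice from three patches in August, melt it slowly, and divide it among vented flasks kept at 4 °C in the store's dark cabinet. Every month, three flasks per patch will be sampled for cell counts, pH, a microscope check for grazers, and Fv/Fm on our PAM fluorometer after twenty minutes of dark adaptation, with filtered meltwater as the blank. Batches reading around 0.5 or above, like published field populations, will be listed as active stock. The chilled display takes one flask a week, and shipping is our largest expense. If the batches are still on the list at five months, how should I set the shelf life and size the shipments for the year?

Five months on the list would tell me that the remaining chlorophyll sits in working photosystem II centres. In field populations, that usually goes with active photosynthesis because the cells have been living in daylight. Mine will have spent months in darkness, where nothing is photodamaging those centres, while carbon fixation capacity and reserves may run down. They could read 0.5 and then bleach or barely fix carbon under the lamps. Fv/Fm is also a ratio, so a minority of survivors can keep it high. These algae do survive dark winters, and mine may recover well, but liquid at 4 °C probably drains reserves faster than ice does.

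The counts and microscopy should catch grazing, heavy cell loss or takeover by another alga. The blank handles dissolved background fluorescence, and venting with pH checks covers gross deterioration of the water. Longer dark adaptation would add nothing for cells already kept in the dark. None of these measurements shows whether a flask will perform for its week on display, which is what I am paying to ship.

The calendar matters too. Five months covers about 22 flasks, suggesting three shipments a year, but an August collection only lasts until January on that evidence. Later shipments from the same glacier may be unobtainable under snow, and older stock held elsewhere is no fresher.

I will not set the shelf life from the list. Each month, I will put one sampled flask per patch through seven days in the actual display conditions and measure light and dark oxygen change at the end, using fresh August material as the baseline. Shelf life will be the oldest age at which all patches still show net oxygen production. Each shipment will cover that many weeks plus the test flasks, and I will quote a single annual shipment of 52 display flasks only if stock passes at twelve months.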